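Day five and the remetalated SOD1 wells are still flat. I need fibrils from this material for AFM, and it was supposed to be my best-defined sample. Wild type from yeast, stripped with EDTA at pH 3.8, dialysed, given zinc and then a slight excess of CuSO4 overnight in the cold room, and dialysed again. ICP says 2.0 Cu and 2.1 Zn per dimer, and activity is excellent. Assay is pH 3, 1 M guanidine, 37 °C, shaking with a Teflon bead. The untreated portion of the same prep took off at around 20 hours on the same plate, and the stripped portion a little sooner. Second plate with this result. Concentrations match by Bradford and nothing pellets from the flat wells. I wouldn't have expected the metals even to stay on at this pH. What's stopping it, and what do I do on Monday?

My best bet is that copper irreversibly oxidised a free cysteine, probably Cys111, which ICP and activity would miss. That this blocks fibrils is unproven. Alternatively, full metalation is slowing unfolding, since copper holds on in acid better than zinc.

On Monday, incubate all three portions (0.5 mg/ml) with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C, then run SDS-PAGE. Less shifting than untreated protein means lost thiols, so check intact mass for +32 or +48 Da, which reduction won't reverse.

Meanwhile, strip an aliquot again. If it stays flat, suspect oxidation, whereas recovery with thiols intact implicates bound metal.

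For AFM, use your untreated fibrils and report that prep's measured metal content. If you need remetalated material, try 10 mM TCEP (which works in acid), 5% sonicated untreated fibrils, both, and neither. Seed some flat wells too. A second round dilutes the original seed to 0.25%, though morphology may follow it. Either way, don't assume the fibrils retain metal.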